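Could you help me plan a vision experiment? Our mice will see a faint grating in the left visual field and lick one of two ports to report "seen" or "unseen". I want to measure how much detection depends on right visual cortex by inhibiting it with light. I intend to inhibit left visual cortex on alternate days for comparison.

Each answer combines sensory evidence with a decision. In whisker detection, silencing contralateral somatosensory cortex tilts mice toward "no" and ipsilateral silencing toward "yes", exaggerating the apparent deficit. Bilateral silencing largely cancels that tilt. So test each hemisphere against interleaved no-laser trials, including blank screens.

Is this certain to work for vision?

No. The pattern isn't established for vision, and even whisker findings differ between labs, so check yours. If left-side inhibition changes reports, treat it as experimental, inhibit both sides, and look for cancellation before claiming lost vision.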